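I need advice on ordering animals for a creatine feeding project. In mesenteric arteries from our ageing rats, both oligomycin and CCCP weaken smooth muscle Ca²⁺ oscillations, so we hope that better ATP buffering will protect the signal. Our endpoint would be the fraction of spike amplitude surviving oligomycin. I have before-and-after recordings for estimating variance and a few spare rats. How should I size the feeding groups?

Use the spare rats first to learn whether your endpoint reflects ATP. Blocking the synthase keeps the respiratory chain reduced and can raise reactive oxygen species (ROS), which dampen oscillations. CCCP can produce similar traces through depolarization, so you could be feeding creatine to correct a shortage that does not matter.

1. Test vehicle, oligomycin (1 µM, 20 minutes) and CCCP (1 µM), each with and without 10 µM of the mitochondrial antioxidant MitoTEMPO.
2. Measure total ROS as well as superoxide, since a superoxide probe can miss the increase. Use pyocyanin and N-acetylcysteine as positive and negative controls.
3. Express inhibition as 1 − after/before for each rat, and compare it directly between antioxidant conditions.

If MitoTEMPO largely rescues oligomycin-treated arteries, your endpoint mainly reports oxidation and should be replaced. If it also rescues CCCP-treated arteries, ROS may underlie both effects. If inhibition survives with ROS held down, confirm that ATP falls, then size the groups from the between-rat variance of that remaining inhibition.

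Support for this mechanism is limited and inconsistent, so let your own pilot decide.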